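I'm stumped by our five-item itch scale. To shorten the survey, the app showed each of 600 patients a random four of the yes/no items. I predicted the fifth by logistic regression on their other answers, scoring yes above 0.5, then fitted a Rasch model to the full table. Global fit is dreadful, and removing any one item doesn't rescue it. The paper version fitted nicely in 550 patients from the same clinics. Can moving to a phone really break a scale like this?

The phone is very unlikely to be the culprit. The misfit almost certainly comes from filling in the fifth item. The Rasch model expects answers to be probabilistic and independent once itch severity is accounted for, but your 0.5 cutoff made a fifth of the table an exact function of the other answers. That creates overly tidy patterns and inflates reliability. Because every item has about 20% of these values, removing one cannot help.

Set the predicted cells back to missing and refit. Showing a random four is a planned missing design, which Rasch estimation handles directly, and about 480 real answers per item is plenty. In R, eRm does this by conditional likelihood, and TAM or mirt by marginal likelihood. Check that nothing deletes incomplete rows, since all yours are incomplete. Some global fit statistics need complete data, so use a parametric bootstrap with the same missingness, or test the five four-item versions separately and sum their likelihood ratio statistics and degrees of freedom.

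To confirm the cause, take the 550 paper records, delete one random answer per patient, and fit them twice, once with the gaps and once filled by your regression rule. If only the filled version fails, you have reproduced the problem without a phone.

Should the unfilled app data still misfit, check the export for reversed codes or "not shown" stored as "no", and confirm that each item was omitted about 120 times. Then pool the two samples and test differential item functioning by mode. For any item shifting more than about 0.5 logits, inspect its wording, order and default answer on screen, and give it a separate app difficulty if needed.

Score patients with Rasch person estimates, because raw totals from different sets of four aren't comparable. If a later analysis needs a full table, use multiple imputation with random draws. For tracking individuals, I'd restore the fifth question, as four yes/no answers give very little precision.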